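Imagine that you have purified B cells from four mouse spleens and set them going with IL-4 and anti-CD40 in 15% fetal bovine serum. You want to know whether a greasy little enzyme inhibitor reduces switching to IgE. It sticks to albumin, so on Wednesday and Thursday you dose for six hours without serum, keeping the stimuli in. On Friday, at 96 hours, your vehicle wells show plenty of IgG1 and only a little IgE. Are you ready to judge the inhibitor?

You are not, because your dosing schedule has probably moved the baseline. When you poured off the serum, you poured off its glucocorticoids. You know those as immunosuppressants, yet in these B cells they help drive IgE switching, apparently by strengthening the CD40 signal. Twelve hours without them, in all, is enough to matter. IgG1 scarcely notices, which is why it fooled you.

So repeat the experiment with about 100 ng/mL of corticosterone or dexamethasone in both dosing windows. Neither adds protein, so your inhibitor stays available.

How do you know that the dose suits your cultures? Split each spleen's cells three ways: always in serum, pulsed without it, and pulsed with steroid at several doses. Keep washes and solvent alike. Divide the IgE you regained by the IgE you lost, and aim for one, because you can overshoot.

Then give that dose to inhibitor and vehicle wells equally. Keep some steroid-free wells too, in case your inhibitor works by blocking the hormone's effect. And remember that human cells would need their own testing.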